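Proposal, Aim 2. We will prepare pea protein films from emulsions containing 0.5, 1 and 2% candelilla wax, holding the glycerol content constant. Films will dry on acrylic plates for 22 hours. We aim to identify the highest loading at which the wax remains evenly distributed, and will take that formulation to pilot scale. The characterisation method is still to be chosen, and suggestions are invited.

Review. This aim awards a pass whenever no separation is detected, so everything rests on whether separation would be detectable. A test that senses physical contour can overlook a change of substance, and each such oversight counts as a success.

The conventional choice, freeze-fracture scanning electron microscopy (SEM), could thus pass all three loadings and send a layered product to the pilot line. In this system it can display embedded globules in a seamless matrix even when wax has accumulated at the air and plate faces. Its dependence on relief is the probable explanation. The evidence is qualitative, so each loading needs testing.

I suggest inserting: "Wax will be stained with Sudan III before emulsification. Cross-sections from every loading and a lipid-free control will be inspected for dye-rich bands by differential interference contrast microscopy at about 200×. The air side and underside will each be surveyed over several SEM fields at 1000–2500×. A formulation will qualify as dispersed only when stain is spread through its thickness and both surface surveys concur. Those with bands as well as globules will be recorded as partly stratified."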